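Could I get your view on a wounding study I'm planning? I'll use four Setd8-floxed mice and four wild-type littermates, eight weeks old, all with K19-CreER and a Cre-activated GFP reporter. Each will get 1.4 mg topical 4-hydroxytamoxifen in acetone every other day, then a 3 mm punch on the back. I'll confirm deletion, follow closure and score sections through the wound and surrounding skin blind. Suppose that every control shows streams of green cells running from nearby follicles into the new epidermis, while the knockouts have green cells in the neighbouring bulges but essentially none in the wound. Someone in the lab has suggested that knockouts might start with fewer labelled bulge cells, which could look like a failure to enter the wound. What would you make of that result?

Let's put rough numbers on the labelling concern. The green cells reaching a wound depend on how many we start with, how often they leave the follicle, and how much they multiply and survive afterwards. A 3 mm punch has a perimeter of about 9 mm, so a band half a millimetre wide around it covers roughly 5 square millimetres. At a few tens of follicles per square millimetre, we have something like one or two hundred potential donors. Even a few labelled cells per bulge gives us hundreds of starting cells.

If knockouts began with half as many, and those behaved normally, we would see about half as many streams. To turn plentiful streams into essentially none, we would need a deficit of roughly tenfold or more, leaving most neighbouring bulges blank. Both groups have the same driver, reporter and dosing, so initial labelling should be similar. Setd8 loss could thin the labelled population before wounding, but we still see green bulges beside the wound. Counting their cells in the same sections will put a number on any modest difference.

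We should also compare the rates of movement and loss. Bulge cells divide rarely and can persist without Setd8, whereas wound recruits divide roughly daily over the week or so of repair. Since Setd8 is needed to get through division successfully, cells could set out normally and then arrest or die. An empty wound therefore does not specifically demonstrate defective migration.

We would take the result as good evidence that K19-lineage bulge cells need Setd8 to contribute progeny to the new epidermis. Unequal labelling is an unlikely explanation, and we can report wound contribution relative to labelled bulge cells to show this. Closure may well remain normal, because interfollicular epidermis and unrecombined follicle cells can supply the repair.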